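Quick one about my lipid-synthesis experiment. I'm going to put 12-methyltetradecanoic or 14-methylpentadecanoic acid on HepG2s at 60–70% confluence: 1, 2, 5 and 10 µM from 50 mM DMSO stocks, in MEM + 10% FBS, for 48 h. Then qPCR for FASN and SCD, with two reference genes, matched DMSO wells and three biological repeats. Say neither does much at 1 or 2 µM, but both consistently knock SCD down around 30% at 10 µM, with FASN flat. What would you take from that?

Let's imagine our conclusion proved wrong despite clean DMSO wells and stable reference genes. What could those controls have missed?

We might first suspect delivery, since albumin binds fatty acids and serum supplies competing lipid. But binding is reversible, and HepG2 cells take up fatty acids readily. At 10 µM we supply 10 nmol per mL, against very roughly 100 nmol of cellular fatty acid in a well holding that volume. Even partial uptake over 48 hours should lift these scarce branched species well above background. A consistent SCD response also argues against failed delivery, although the lowest doses may simply supply too little.

We could also wrongly credit the branching, because DMSO cannot show what any added fatty acid would do. Straight-chain saturates generally leave SCD unchanged or raise it, so a generic effect seems unlikely, but we would need matched pentadecanoic and palmitic acids to claim specificity.

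So we take the result at face value: both compounds modestly lower SCD mRNA at 10 µM after 48 hours, with no detectable FASN change and little effect at 1–2 µM. The 5 µM wells will help locate the onset. Claiming reduced desaturation or lipid synthesis would require lipid measurements.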